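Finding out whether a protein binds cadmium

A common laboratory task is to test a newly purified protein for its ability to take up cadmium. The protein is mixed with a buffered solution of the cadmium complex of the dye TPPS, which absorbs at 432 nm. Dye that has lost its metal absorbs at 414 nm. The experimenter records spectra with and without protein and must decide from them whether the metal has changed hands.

Include 0.1% SDS in the mixture. Proteins can capture metal-free TPPS and shift its absorbance to longer wavelengths, where it resembles the cadmium complex. A real binder may therefore give no 414 nm peak in plain buffer. SDS suppresses this interaction.

Combine 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH, pH 8.0. Once the complex forms, add the SDS and about 0.05 mg/mL protein. A gain at 414 nm with a loss at 432 nm indicates binding. The recipe is not widely tested, so verify that cadmium-free dye stays at 414 nm with your protein and SDS.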